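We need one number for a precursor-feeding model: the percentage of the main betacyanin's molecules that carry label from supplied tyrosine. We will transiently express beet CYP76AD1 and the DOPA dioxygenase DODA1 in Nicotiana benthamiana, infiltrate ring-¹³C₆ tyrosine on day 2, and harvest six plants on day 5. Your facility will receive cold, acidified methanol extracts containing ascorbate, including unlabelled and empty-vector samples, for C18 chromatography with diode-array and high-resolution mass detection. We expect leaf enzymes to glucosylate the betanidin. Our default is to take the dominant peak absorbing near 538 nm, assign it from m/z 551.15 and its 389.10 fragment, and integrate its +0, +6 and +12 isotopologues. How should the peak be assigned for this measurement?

Let's start with what those signals establish. Absorbance near 538 nm fits a betacyanin, and 551.15 going to 389.10 is loss of a hexose to leave protonated betanidin. It's tempting to call that betanin, but you're relying on the leaf's glucosyltransferases, so the sugar could be at position 5, as in betanin, or position 6, as in gomphrenin. Each also has a C15 epimer, and those masses won't distinguish them.

Would that change your number, though? All of them have the same core, built from two tyrosines, and the same elemental formula. Moving the glucose changes the name without changing the label count. You asked about the dominant pigment, so settling the linkage wouldn't alter the answer.

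Could one half lose label on the way? The cyclo-DOPA half keeps its ring intact. The dioxygenase opens the other ring, which gives me pause, but betalamic acid retains all nine carbons of DOPA. Each labelled half therefore adds six, and we expect about 551.15, 557.17 and 563.19.

Then I'd ask whether labelled and unlabelled molecules are measured equally well. Carbon-13 isotopologues essentially coelute and ionize alike, so extraction losses and ion suppression cancel in the ratio. Natural abundance contributes negligibly at +6 for a 24-carbon molecule. An unrelated ion could overlap one channel, but you have high resolution, and the unlabelled and empty-vector extracts would expose leaf interferences. Free betanidin and decarboxylated or oxidized products have different parent masses, so they won't be mistaken for this compound.

What about pigment made before day 2, or from the leaf's own tyrosine? It raises +0, but it belongs in the denominator, because you want the share of molecules carrying label at harvest. Likewise, a +6 molecule and a +12 molecule each count once, since both carry label.

So I'd go ahead with your default. Assign the dominant peak from its absorbance, parent mass and fragment, and report it as a betanidin hexoside, presumably a glucoside, with the linkage unspecified. For each plant, divide the summed +6 and +12 areas by the summed +0, +6 and +12 areas, then give the model the mean percentage across the six plants.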